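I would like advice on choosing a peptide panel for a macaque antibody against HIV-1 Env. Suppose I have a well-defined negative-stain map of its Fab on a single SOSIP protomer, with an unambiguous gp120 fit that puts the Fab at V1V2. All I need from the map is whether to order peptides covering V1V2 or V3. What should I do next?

Rejecting this map because it lacks a trimer would throw away your answer. Protomer-only complexes become a problem when you need the geometry on assembled Env or want to claim that a Fab destroys trimers. Then you would try stabilized CH505.N156Q SOSIP, which some such V2 Fabs bind intact.

You only need the approximate epitope, and a clear gp120 fit supplies it without another construct. Dock the Fab as usual, note the region it covers, and order the V1V2 peptides.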